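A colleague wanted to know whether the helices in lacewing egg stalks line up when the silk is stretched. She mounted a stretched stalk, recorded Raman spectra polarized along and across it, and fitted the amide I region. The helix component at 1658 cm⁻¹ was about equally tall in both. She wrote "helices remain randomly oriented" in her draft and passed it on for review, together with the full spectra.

The conclusion is premature. Aligned α-helices favor parallel polarization in amide I, while aligned 3₁-helices favor perpendicular, so a stalk containing both can look random. She should fit both spectra jointly and calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the peak heights near 1266, 1241 and 1416 cm⁻¹. Her sentence is defensible only if these values are also near zero, with small uncertainties. Clear polarization at 1266 and 1416 cm⁻¹ indicates oriented helices, whereas 1241 alone could reflect β-sheets. Evidence for cancellation is limited, so I suggest corroborating any orientation with polarized infrared near 1265 cm⁻¹.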